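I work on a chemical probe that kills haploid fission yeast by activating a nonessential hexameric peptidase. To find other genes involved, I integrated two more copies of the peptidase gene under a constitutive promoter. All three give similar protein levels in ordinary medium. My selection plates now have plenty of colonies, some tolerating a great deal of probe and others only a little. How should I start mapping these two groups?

Subunits from all gene copies assemble together, so one assembly-defective allele can inactivate normal protein and leave resistance as frequent as before. Both groups could therefore be peptidase mutants.

Before mapping, remeasure each copy's output with probe present, because untreated cells would conceal induction of the native gene. Provisionally match strong resistance to the largest contributor and mild resistance to smaller ones. This pattern is unproven in yeast, so check it by sequencing each copy and promoter separately in both groups. Map only isolates with all three intact.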